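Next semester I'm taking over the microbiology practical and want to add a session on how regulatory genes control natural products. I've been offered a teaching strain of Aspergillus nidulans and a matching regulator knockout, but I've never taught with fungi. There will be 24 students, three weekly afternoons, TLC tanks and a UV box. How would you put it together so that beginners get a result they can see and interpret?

Have twelve pairs compare both strains by TLC and look for a missing spot. Ask which regulator is deleted and which supplements the strains need. With laeA or aflR, expect loss of sterigmatocystin, a carcinogen, so get safety approval.

In week one, students make predictions and inoculate glucose minimal agar from spore suspensions you've prepared. Incubate for five days at 37 °C in darkness, then refrigerate.

In week two, they compare colonies and extract three agar plugs in 1 mL ethyl acetate for 30 minutes, including an uninoculated control.

In week three, they run concentrated extracts on silica in toluene, ethyl acetate and acetic acid (80:10:10) in a hood. Aluminum chloride treatment and heating make sterigmatocystin fluoresce yellow at 365 nm.

Rehearse once, and keep those extracts as backups.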